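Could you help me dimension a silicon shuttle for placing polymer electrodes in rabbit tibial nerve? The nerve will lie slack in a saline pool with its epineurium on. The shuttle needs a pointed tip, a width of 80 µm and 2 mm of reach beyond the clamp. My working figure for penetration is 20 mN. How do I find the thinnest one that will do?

You'll be loading a slender blade against something round that nothing holds in place. Such a target may let the blade's end travel sideways, and an end that travels cuts the buckling load to as little as an eighth of the pinned value.

The conventional pinned calculation would offer you 15 µm, which could fold below 3 mN if your nerve rolled away. Sharp shanks sized that way fail on ganglia, probably from sliding or rolling, and I'd suspect the same of tibial nerve.

Treat the tip as free, with an effective length factor of K = 2. That doubles your minimum to about 31 µm. Measure the penetration force at that cross-section using a piece too short to buckle, and rescale the thickness by the cube root of the force ratio. Add your safety margin last. Finally, try it repeatedly on fresh, slack nerve with a camera and load cell. An adequate shuttle should stay straight until the force suddenly drops.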